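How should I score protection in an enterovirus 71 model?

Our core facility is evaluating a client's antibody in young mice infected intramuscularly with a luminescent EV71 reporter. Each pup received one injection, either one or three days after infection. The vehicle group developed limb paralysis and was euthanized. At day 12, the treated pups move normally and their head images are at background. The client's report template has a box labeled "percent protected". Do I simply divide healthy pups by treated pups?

Best answer: That division would count every pup whose paralysis has only been postponed as protected. With neurotropic viruses, antibody can keep the brain clear for a while as replication continues at the injection site. Lasting control may need the animal's own immunity, and an intact immune system doesn't guarantee it. Rebound can come two to three weeks after dosing, and death more than two months after infection.

Those timings come from lyssaviruses, and findings differ between labs, so check whether they apply to EV71 as follows.

First, and above all, label the current figure as interim and follow every survivor for months. Reaching three weeks won't settle the matter.

Second, give each dosing day its own survival curve. Use imaging to confirm that your schedule covers treatment before and after neural invasion. Earlier treatment generally works better against EV71. Evidence for exceptions among neurotropic viruses is sparse, but let your long-term curves decide.

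Third, keep imaging the injected muscle, spinal cord and brain in each pup. New or increasing brain light can give days of warning before signs appear.

Fourth, determine the antibody's half-life in animals of this age. Calculate the fraction left as 0.5^(days since dosing/half-life) and plot it beside the scans. Virus can resurge while a third to half remains.

Fifth, request two more treated groups. Animals without adaptive immunity reveal the delay the antibody provides unaided by that response, and similar rebound timing in normal pups points to failed host control. Animals given an equally neutralizing antibody with disabled Fc functions reveal how much survival depends on more than neutralization.

Sixth, run quantitative RT-PCR on tissue from apparent cures. A dark image can hide burdens below roughly 10,000 transcripts per microgram of brain RNA, though you should establish your own detection limit.

Then fill in the box for each dosing day, stating the follow-up length and a confidence interval, which will be wide for small groups.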